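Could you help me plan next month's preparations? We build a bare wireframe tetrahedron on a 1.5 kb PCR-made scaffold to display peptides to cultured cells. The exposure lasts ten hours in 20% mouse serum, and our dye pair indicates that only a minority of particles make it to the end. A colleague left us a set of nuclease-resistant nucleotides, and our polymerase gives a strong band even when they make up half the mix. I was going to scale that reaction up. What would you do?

I would scale up a 20% mixture instead, assuming those are α-thio-dNTPs. Your strong band shows only that the polymerase copes. Scaffold made at 50% folds poorly and is easily digested, and assembly already suffers at 35%. Protection is best around 15–20%, where ten-hour survival should rise from about a quarter to about half.

First, amplify with 40 µM thio and 160 µM ordinary nucleotide for every base, using 1 µM excess primer, 20 nM limiting primer, 2 mM MgSO₄ and a high-fidelity Taq blend. Pool tubes, because each 50 µL will probably give less than a picomole after gel purification.

Next, anneal 20 nM scaffold with 200 nM of each staple in TAE containing 12 mM MgCl₂. Image the tetrahedra alongside an unmodified batch. If more are unfolded, cut the thio share rather than adding staples.

Finally, repeat your serum assay with a closing DNase digest to define zero integrity. This range has little testing across shapes, so before committing your peptides, bracket it with 0, 10, 15 and 35% batches in the same serum.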